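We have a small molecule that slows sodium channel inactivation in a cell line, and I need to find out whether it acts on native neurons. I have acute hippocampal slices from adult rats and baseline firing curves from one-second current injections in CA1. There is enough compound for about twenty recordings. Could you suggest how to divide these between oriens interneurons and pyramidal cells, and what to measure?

Spend the compound on synaptically evoked spikes in both cell types. Your firing curves could stay flat despite a real effect, probably because somatic current bypasses dendritic amplification. When an EPSP sits at threshold, however, a few extra millivolts convert failures into spikes.

Keep each cell near −60 mV in current clamp, with no more than 50 pA of holding current and no synaptic blockers. Tune Schaffer collateral shocks until ten, delivered at 1 Hz, produce four to six spikes. Wash in the compound and repeat without touching the stimulator. Your endpoint is the change in spike probability across cells, compared with time-matched vehicle recordings. Only afterward should you find the intensity that restores 50% firing. Needing less current indicates greater excitability.

If the compound behaves like Hm1a, probability should climb in pyramidal cells as well as interneurons, despite intact inhibition, so neither is a negative control. That expectation comes from juvenile mice and needs a pilot with your rats and molecule. Track the fiber volley and field EPSP slope too, since stronger input could also add spikes.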